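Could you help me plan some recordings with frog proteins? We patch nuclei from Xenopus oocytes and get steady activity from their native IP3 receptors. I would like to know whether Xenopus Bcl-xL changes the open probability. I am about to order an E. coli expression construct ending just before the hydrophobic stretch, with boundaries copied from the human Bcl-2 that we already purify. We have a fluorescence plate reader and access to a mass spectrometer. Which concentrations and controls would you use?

Change the order first so that your main construct encodes the entire frog protein. That hydrophobic stretch is its membrane anchor. Human Bcl-xL can lose its inhibition of IP3R1 without the anchor, even though purified Bcl-2 tolerates the cut. The evidence is limited and may not extend to frogs, so order the short version too and compare them.

Put His6 at the N terminus, purify the protein, and check its intact mass against the calculated value. E. coli can clip the tail, leaving a product that still binds nickel and looks normal by SDS-PAGE. Inclusion bodies or cell-free synthesis into nanodiscs offer alternatives if that happens.

Next, use the plate reader to show that the protein works on membranes, because even a stable, helical preparation may not. Combine dye-loaded liposomes with 100 nM Bax, 20 nM cBid or Bim, and about 8–500 nM Bcl-xL. Express release as a fraction of that without Bcl-xL. Full-length human protein makes a useful benchmark and should inhibit in the tens of nanomolar. Take apparently inactive constructs up to 5–10 µM.

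Then choose an IP3 dose that leaves your channels well below maximal opening. Try 1 µM with 200 nM free Ca²⁺ and 5 mM ATP, and adjust from your own baselines, since strong stimulation can mask inhibition. Add a threshold condition near 100 nM, because whether Bcl-xL also sensitizes the receptor is disputed.

Apply full-length protein at 0.1, 0.3 and 1 µM, interleaving vehicle, the short version and purified anchorless Bcl-2 as a positive control. If short Bcl-xL is the only inactive protein, the anchor is required under your conditions.

Finally, check specificity with a full-length mutant equivalent to human K87D, provided that alignment shows the lysine is conserved. Opening should stay near baseline. The substitution can destabilize the protein, so trust this control only if it retains liposome activity.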